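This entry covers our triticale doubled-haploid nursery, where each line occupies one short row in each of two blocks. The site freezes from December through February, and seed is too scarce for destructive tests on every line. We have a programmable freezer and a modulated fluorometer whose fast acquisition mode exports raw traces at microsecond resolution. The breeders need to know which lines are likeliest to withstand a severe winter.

1. Schedule collection for February, after weeks of frost and before growth resumes. This choice matters most. December plants are already hardened, but their leaves predict survival weakly. Their photosynthetic membranes may need natural freezing to reflect whole-plant tolerance, although that is unproven.

2. Take about ten unblemished leaves per line from both blocks, so that existing injury and field position do not dominate. Bag them with ice to prevent supercooling.

3. Freeze them in darkness, going from 0 to −18 °C at 1.5 °C per hour. Hold for four hours, then return to 2 °C at that rate, giving every line an equal challenge.

4. Dark-adapt them for 30 minutes at room temperature to open the reaction centers. Apply a saturating pulse and extract Fo, F300 at 300 µs, FJ at 2 ms, and Fm. Use fast acquisition, because slower recording misses the early rise.

5. Compute φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).

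6. Derive trapping as φPo × Fo, electron transport as φPo × (1 − VJ) × Fo, and two reaction-center densities as φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm. These track survival more consistently than Fv/Fm.

7. Correlate each with dissipation, Fo × (1 − φPo), using line means from one species and date. This screens the run without survival counts. Expect four negative coefficients, roughly −0.4 to −0.8. Positive or mixed signs suggest incomplete acclimation, so collect again later.

8. If that passes, correlate each with (Mo/VJ)(1 − VJ), expecting values above about 0.7. An absent correlation warns of heavy field injury, although the ranking may still be useful.

9. Rank lines with higher values as hardier. Confirm key selections by whole-plant regrowth, because both checks were devised in hindsight, and the assay may fail after mild winters or severe foliage damage.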